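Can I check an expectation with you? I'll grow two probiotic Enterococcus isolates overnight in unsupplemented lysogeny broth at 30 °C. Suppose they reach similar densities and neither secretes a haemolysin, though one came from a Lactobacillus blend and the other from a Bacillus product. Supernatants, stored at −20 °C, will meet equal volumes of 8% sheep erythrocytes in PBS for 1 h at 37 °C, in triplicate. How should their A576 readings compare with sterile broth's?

Both supernatants should read about the same as sterile broth, and about the same as each other, with only a low background A576.

Once you spin down the intact erythrocytes, that reading mostly reflects released haemoglobin, plus a little colour from the medium. With no haemolysin present, something else in the spent broth would have to damage the cells to raise it.

Acid is what I would wonder about, since enterococci are lactic acid bacteria, and a sufficiently acidic supernatant can lyse red cells without any toxin. But you would need the mixture to fall to roughly pH 5 or below for much to happen within an hour, and making that much acid takes fermentable sugar. In MRS, with 20 g/L glucose, it would be a real possibility. Unsupplemented LB is tryptone, yeast extract and salt, with very little sugar, so I would expect these cultures to finish somewhere around pH 6 to 7. You then add an equal volume of cells in PBS, which pulls the pH towards neutral, and the haemoglobin in the cells buffers it further. That leaves the mixture well short of acid lysis.

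The salt content of LB hardly changes during growth, and mixed with PBS it is close enough to isotonic for the cells to stay intact. Freezing the supernatants won't make them lytic. Nor does it matter which product each isolate came from, because you are growing the isolated Enterococcus, and its former Lactobacillus or Bacillus companions contribute nothing to the culture.

So expect intact red pellets under pale, broth-coloured liquid in all three sets. The small amount of spontaneous lysis from handling and incubation will be shared, and any differences should be around the scatter of your triplicates, amounting to essentially zero haemolysis after subtracting the broth control.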